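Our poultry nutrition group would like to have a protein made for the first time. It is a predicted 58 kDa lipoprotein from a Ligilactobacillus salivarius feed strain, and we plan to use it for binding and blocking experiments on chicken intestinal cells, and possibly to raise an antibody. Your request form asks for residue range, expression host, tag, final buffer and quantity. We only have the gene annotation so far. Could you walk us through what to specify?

I'd request two soluble versions without the lipid anchor, made in E. coli with a cleavable His tag: the full mature protein for binding and immunisation, and a shorter one for blocking. The full protein may reattach to bacteria and bridge them to the cells, masking blocking or even raising adhesion. Yours may not, but a second construct is easiest to order now.

- For residue range, specify the residue after the lipidated cysteine through to the natural C terminus. SignalP 6.0 will locate that cysteine, usually around position 18 to 25. Removing it and the signal peptide improves solubility and avoids lipid-driven TLR2 activation. For the shorter version, use InterPro and AlphaFold to trim the N-terminal region further, leaving the predicted ligand-binding domain intact. Attach the full sequence and strain name so the boundaries can be checked.
- For host, choose E. coli BL21(DE3) with a codon-optimised gene. Ask for a small solubility trial, with overnight induction at about 18 °C.
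- For the tag, choose N-terminal His6 with a TEV cleavage site, which puts it where the anchor would have been. Keep some tagged for detecting binding with an anti-His antibody, and have the rest cleaved for blocking and immunisation.
- For buffer, request sterile PBS at pH 7.4, without azide or imidazole. Ask for 1 to 2 mg/mL or higher, in single-use aliquots stored at minus 80 °C.
- For quantity, ask for 10 mg of the full protein, split into 3 mg tagged and 7 mg cleaved, and half those amounts of the shorter one. Two rabbits typically need 1 to 2 mg in total. Testing 1, 10 and 100 µg/mL in 0.5 mL wells, in triplicate on three days, uses about 0.5 mg.

In the comments, request at least 95% purity, size exclusion chromatography to remove aggregates, and endotoxin ideally below 0.1 EU/µg, since chicken cells respond to it. Expect roughly 56 kDa for the full protein after cleavage if your 58 kDa includes the signal peptide.

If the protein is insoluble, try an MBP or SUMO fusion, then individual domains chosen from an AlphaFold model. Lactococcus lactis is a useful host if endotoxin remains troublesome, though yields are usually lower.

Before blocking, confirm by flow cytometry, with antibody-only controls, that the shorter version binds chicken cells but not your strain, adjusting its boundaries if needed. Then run both versions side by side.

Order spare buffer and an unrelated protein prepared the same way as your blocking controls, and collect preimmune serum before starting the antibody.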